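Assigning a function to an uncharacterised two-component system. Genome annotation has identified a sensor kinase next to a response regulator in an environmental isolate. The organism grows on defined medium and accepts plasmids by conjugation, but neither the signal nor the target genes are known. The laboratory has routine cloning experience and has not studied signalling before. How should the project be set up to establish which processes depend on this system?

I would compare deletion mutants with an activated regulator, which can reveal targets without knowing the signal.

1. Inspect domains and conserved neighbouring genes. A DNA-binding domain suggests transcriptional control, while an enzymatic output calls for biochemical assays.
2. Make in-frame deletions of each gene and both together using a conjugative sacB vector, then complement them.
3. Screen growth, nutrient use, stress tolerance, motility and biofilm formation. Judge dependence from the double deletion, because a single mutant's leftover partner may itself cause defects, which complementation would also rescue.
4. Briefly induce a regulator with its phosphoaccepting aspartate changed to glutamate, and run triplicate RNA-seq against an empty-vector control. This mimic sometimes fails, so include wild-type regulator overexpression. Also compare the double deletion with wild type.
5. Confirm direct targets by gel shifts or ChIP, then screen for signals with a target promoter reporter.
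6. Test phosphorylation-site mutants to establish that the phenotypes require signalling.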